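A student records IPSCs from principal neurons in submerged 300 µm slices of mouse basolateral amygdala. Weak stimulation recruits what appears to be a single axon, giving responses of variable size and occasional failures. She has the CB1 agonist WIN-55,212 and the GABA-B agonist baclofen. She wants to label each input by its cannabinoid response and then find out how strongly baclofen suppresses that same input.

Most people would first apply WIN for ten minutes or more, until the response levels off. Consider what that does to the data. Mean amplitude is A = Npq, the product of release sites, release probability and quantal size. WIN lowers p, and because it is lipophilic, a long exposure keeps p low well into the wash. Baclofen would then be measured against a depressed, drifting reference. A CB1 antagonist would leave the receptors occupied instead.

Yet the label requires only that A fall beyond its normal fluctuation. Exposure can therefore end before the plateau. Under fast flow, such a pulse can reverse, probably because little drug accumulates. The procedure follows.

1. Block ionotropic glutamate receptors and perfuse at 10-12 ml/min and about 32 °C. Stimulate just above threshold every 10 seconds for a 5-minute baseline.
2. Give 1 µM WIN for only 2 minutes. Average the sweeps covering the dip, counting failures because they reflect p, and compare with equally long baseline windows. Expect sensitive inputs to lose roughly 40%, with wide scatter.
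3. Wash for about 5 minutes without antagonist. Require A to settle within its baseline range, or else wash longer or discard the recording.
4. Apply 10 µM baclofen for 5 minutes, and divide the mean during minutes 3-5 by the recovered mean. With a potassium-based internal at −65 mV, an outward current confirms delivery.
5. Substitute 5 µM CGP55845. Recovery argues against rundown.
6. Finish with 10 µM arecaidine but-2-ynyl ester tosylate. This M2 agonist roughly halves putative parvalbumin inputs in hippocampus, but needs validating in amygdala.

Evidence for washout is thin and comes from rat CA1, so pilot it here. If it fails, give WIN last. The dip probably underestimates maximal inhibition, and restored A does not prove that receptors are empty, so add baclofen-first controls if interactions matter.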